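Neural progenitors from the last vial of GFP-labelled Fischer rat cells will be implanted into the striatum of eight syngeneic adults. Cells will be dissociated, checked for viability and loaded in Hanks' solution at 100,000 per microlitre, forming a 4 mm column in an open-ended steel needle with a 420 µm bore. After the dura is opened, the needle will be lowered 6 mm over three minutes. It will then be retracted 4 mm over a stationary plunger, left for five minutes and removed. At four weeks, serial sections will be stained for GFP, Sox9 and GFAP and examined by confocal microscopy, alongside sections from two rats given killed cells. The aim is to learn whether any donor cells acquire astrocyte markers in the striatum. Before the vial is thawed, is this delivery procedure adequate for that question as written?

A bore of 420 µm and a column of 4 mm hold about 0.55 microlitres, or roughly 55,000 cells. Many grafted cells die early, but even 5% survival would leave nearly 3,000 per animal. With eight recipients and serial sections, that is ample for asking whether any donor cells acquire astrocyte markers.

Mechanical damage and reflux are the usual threats to delivery, and both should be small here. The bore is dozens of cell diameters wide, so clogging and shear are unlikely. Withdrawing the needle over a stationary plunger lays the suspension into the space the needle vacates, creating little pressure to drive it up the track. Cells will settle somewhat in Hanks' solution during the three-minute descent, but the whole column is delivered, so settling should mainly shift cells towards the deep end. An uneven graft would matter for comparing densities along the track, which this study does not attempt.

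Placement deserves a closer look. The deposit will extend from about 6 mm to 2 mm below the dura, so its upper end may lie in the corpus callosum or deep cortex. At ordinary striatal coordinates, however, most of it will be on target. These boundaries are easily seen in sections, and cells outside the striatum need not be mistaken for cells within it.

Could the procedure leave a misleading signal at four weeks? The track will attract reactive host astrocytes, and dying donor cells will leave fluorescent debris. Confocal imaging helps separate overlapping cells, while the killed-cell recipients show what injury and debris alone produce. GFP can provoke an immune response, but complete loss of a syngeneic brain graft in all eight animals is unlikely. Sox9 also occurs in progenitors, so the interpretation will lean on GFAP, although that has no bearing on delivery.

Survival cannot be guaranteed, but none of these concerns points to a change worth trying on the last vial. The procedure is adequate for the question, and the thaw should go ahead as written.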